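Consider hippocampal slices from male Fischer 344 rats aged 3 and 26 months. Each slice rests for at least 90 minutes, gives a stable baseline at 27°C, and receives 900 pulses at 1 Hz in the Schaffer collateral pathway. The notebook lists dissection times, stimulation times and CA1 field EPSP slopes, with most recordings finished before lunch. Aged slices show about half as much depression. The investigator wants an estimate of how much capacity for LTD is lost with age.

Most people would match rest times and divide one group mean by the other. To see why that fails, write measured LTD as L(t) = C × f(t), where C is capacity, t is time from dissection to train, and f is the fraction expressible so far. This is a description, as the mechanism is unknown.

At matched times, the aged/adult ratio is therefore (C_aged / C_adult) × (f_aged(t) / f_adult(t)).

The second factor cancels only if both ages progress equally. However, f rises over hours and more slowly in aged slices, whatever the baseline stability. Near four hours, that factor alone can halve the ratio. It approaches one when both curves level off.

It follows that you should hold slices at 28–30°C and start trains five to seven hours after dissection, balanced across ages. Calculate L = 100 × (1 − slope at 30–40 minutes after the train / baseline slope). Because the timing rests on limited evidence, plot L against t, confirm both plateaus, and test the age-by-time interaction with slices nested within rats. Report early values separately, since late recordings could hide a real deficit.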